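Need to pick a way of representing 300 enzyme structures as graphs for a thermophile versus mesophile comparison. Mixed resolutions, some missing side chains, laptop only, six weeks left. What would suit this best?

Use unweighted C-alpha contact graphs with an 8 Å cutoff. They tolerate missing side chains and mixed resolution, and all 300 will run in minutes with Biopython and NetworkX.

Take one chain and one model per enzyme, dropping structures worse than about 3 Å or with large backbone gaps. Compare mean degree and long-range contacts per residue (at least 12 apart in sequence), then check at 7 and 9 Å.

Above all, pair thermophiles with mesophilic homologues and adjust for length and resolution, or fold and size may swamp the temperature signal.

C-alpha graphs miss salt bridges and detailed packing. If those matter, add 4.5 Å heavy-atom graphs for complete structures better than 2 Å, or use AlphaFold models throughout if too few qualify.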